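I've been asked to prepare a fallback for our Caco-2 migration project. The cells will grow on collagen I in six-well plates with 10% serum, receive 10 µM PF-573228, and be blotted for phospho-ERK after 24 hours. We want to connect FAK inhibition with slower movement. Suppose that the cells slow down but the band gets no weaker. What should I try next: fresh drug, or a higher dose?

Both options grade an intervention by something several steps removed from its target. That works only if the intervening steps pass the change along faithfully. In a regulated network, other inputs can absorb the change, and compensation can carry the output past its starting point.

My target is FAK, and my distant reporter is ERK. A stubborn band could therefore make me discard a working stock, or raise the dose until I am inhibiting other kinases too.

The diagram can't tell me the direction, but in Caco-2 cells this treatment can increase phospho-ERK within an hour and nearly double it by the next day, while FAK phosphorylation and migration both drop. Findings in other cells are mixed, including decreases and no change, so I need to establish what ours do.

I'll therefore stay at 10 µM and change the measurements. I'll collect lysates at one and 24 hours with time-matched vehicle, and probe for FAK-pY397, phospho-ERK and their totals. Reduced pY397 relative to total FAK will count as inhibition, whatever ERK does. The tests will be two-sided, with replicate numbers set from a pilot because late ERK readings are noisy. If ERK overshoots, lost feedback and off-target activity will both be candidates, so I'll follow with a dose series and FAK knockdown to see whether the rise persists.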